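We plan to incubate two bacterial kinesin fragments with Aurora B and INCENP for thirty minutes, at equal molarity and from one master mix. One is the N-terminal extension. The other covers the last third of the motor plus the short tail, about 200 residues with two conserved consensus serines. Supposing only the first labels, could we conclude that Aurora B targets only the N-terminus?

Most people would ask whether the kinase was active, but a labeled N-terminus from the same mix would settle that.

I'm more concerned that your negative would come from something cut partway through a structural unit. What remains of such a unit can disable its neighbours, making them seem less capable than they are. People displaying receptors on yeast find that a few extra hydrophobic residues can nearly abolish recognition by antibodies, probably by making the protein clump.

Here the incomplete motor might misfold and shield both serines, and you would report them as non-targets. A bacterial fragment of this kind can be negative while a piece inside it is phosphorylated efficiently, so you could conclude only that this construct didn't label. A clean Coomassie band wouldn't strengthen the claim, nor would labeling by another kinase.

Make a roughly 120-residue version around the serines, cutting further into the motor at a loop, and check its solubility. Call the region unresolved until short, soluble versions have been tested. If one labels, confirm the sites by alanine substitution, seek them in native protein, and give them equal priority with the N-terminal sites in rescue tests.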